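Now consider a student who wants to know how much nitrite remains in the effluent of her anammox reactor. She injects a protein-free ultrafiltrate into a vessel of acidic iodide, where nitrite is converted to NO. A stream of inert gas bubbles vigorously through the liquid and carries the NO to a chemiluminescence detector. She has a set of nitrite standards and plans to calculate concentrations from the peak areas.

Should she worry about all that agitation? You would if you were measuring nitrite reduction by anammox extract with ascorbate and a phenazine. There, shaking has been seen to lower activity, so we let the vials rest under plenty of headspace. But look at what she injects. It contains no protein. Iodide makes her NO, and there is no enzyme rate to depress. Vigorous bubbling just delivers the product to the detector. She should keep the gas flowing, treat standards and samples alike, subtract the reagent blank, and read her concentrations from the calibration line.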